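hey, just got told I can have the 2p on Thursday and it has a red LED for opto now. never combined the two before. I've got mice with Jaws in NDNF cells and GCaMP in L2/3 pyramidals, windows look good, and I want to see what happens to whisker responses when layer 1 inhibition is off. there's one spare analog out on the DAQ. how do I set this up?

Use the spare analog out to drive the LED, with whisker stimuli and frame triggers on the same DAQ clock. The main job is keeping red light out of the PMTs.

1. Ask whether the LED goes through the objective, is around 625 to 635 nm, and has blocking filters before the green PMT. Leave the red PMT off.
2. Connect to the driver's modulation input, confirm that 0 V means dark, and measure power under the objective. Start dim and stop at the first clear change in spontaneous activity, going up to 5 to 20 mW/mm² only if needed.
3. Test for leakage with the imaging laser shuttered, starting at low PMT gain. If it leaks, add a filter or gate the LED to scanner turnarounds.
4. Find the responsive barrel and image at 920 nm, ideally under 50 mW to limit Jaws activation.
5. Turn the light on 500 ms before deflection, hold through the stimulus, and ramp down over 300 to 500 ms to reduce rebound.
6. Interleave whisker, whisker plus light, light alone and blank trials, about 30 each, 10 seconds apart. Use moderate deflections so responses can grow.

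Mice can see this red, so use a masking light and, ideally, a Jaws-negative control. Lower the power if the field starts bursting synchronously, and stop if it persists. Strong disinhibition may leave cortex bursty even on light-off trials. This varies between labs and may not apply to NDNF cells, so compare light-off activity and whisker responses before any LED exposure and at the end. Some cells may respond less during the light, since NDNF cells also inhibit PV cells. Before Thursday, check your waveforms on an oscilloscope.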